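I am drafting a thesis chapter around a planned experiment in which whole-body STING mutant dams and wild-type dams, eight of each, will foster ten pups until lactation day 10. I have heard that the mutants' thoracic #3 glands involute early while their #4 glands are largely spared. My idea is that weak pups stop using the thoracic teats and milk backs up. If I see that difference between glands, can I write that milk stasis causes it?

No. You can expect the difference and state it firmly once you have measured it. In such dams, #3 is small and depleted of alveoli by day 10, with raised pSTAT3 and cleaved caspase-3 and reduced pSTAT5, while #4 has normal levels of all three. Stasis is one candidate explanation, but a built-in difference in developmental signaling between the positions would fit equally well. Here is how I would proceed.

1. Give each dam ten wild-type pups matched for age and weight. Weigh them daily, record deaths and suckled teats, and replace losses so that litter size stays constant.

2. On day 10, take #3 and #4 from all sixteen dams and inspect the other three pairs. The customary #4 sample alone would hide the involution.

3. Fix the glands separately overnight in chilled 4% paraformaldehyde. Stain with H&E, and immunostain for the three markers after 5 minutes of pressure-cooker retrieval in 10 mM sodium citrate, pH 6.0. Require both alveolar loss and the marker pattern to score involution.

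4. Compare genotypes at each position, with the dam as the replicate. Support the regional claim by testing whether the #3-minus-#4 difference depends on genotype.

5. If only #3 regresses, collect from additional dams on days 1–2 and set the histology against the weights and teat records. Pups also desert teats that have already dried up, so an unused teat on day 10 cannot tell you which came first. Disuse before regression would support your idea, and regression under continued suckling would count against it.

6. Examine virgin and late-pregnant #3 glands to help separate regression from a failure to develop.

In the chapter, report the regional involution as your finding, and describe it as a likely contributor to poor growth that might instead follow from it. Put stasis and intrinsic signaling in the discussion as competing hypotheses.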